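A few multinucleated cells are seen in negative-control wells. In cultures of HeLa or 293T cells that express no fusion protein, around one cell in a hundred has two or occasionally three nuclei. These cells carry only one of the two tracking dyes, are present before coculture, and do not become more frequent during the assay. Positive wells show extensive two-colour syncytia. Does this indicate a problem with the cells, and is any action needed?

No, this is normal, and the cells are fine to use. HeLa and 293T cultures routinely contain around 1% of cells with two or three nuclei, mostly from incomplete cytokinesis. Yours carry one dye, predate coculture and don't increase, so they aren't the product of fusion in your assay.

Carry on, scoring fusion only when both dyes share one continuous cytoplasm. That excludes these cells automatically, which a count of nuclei alone would not. Keep the negative control on each plate and report its two-colour frequency as your background.

It would only be worth thawing a fresh vial and testing for mycoplasma if the proportion climbed steadily over passages, or growth or morphology changed.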